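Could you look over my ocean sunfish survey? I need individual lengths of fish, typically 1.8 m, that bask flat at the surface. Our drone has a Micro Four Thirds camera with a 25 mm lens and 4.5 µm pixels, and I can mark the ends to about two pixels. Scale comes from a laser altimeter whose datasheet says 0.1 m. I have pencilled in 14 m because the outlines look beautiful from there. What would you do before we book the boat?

What catches my eye is that your whole scale depends on a laser reading of only 14 m. Over the sea, tilt and stray returns can produce errors nearer 0.35 m than your datasheet's figure. That would mean 2.5% in length, against roughly 0.3% from marking, so you can afford to give up detail.

I would start near 42 m. This comes from H = √(Lfs/(kp)), with fish length L = 1.8 m, focal length f = 0.025 m, height error s = 0.35 m, marking error k = 2 and pixel pitch p = 0.0000045 m. For flat fish, expect about half the scatter and similar mean accuracy.

My s is inferred from limited dolphin work, so measure yours. Calibrate the lens and photograph a measured floating board on independent hovers from 15 to 55 m, where permitted. Smooth altimeter spikes and correct tilt if the laser is fixed. Fit the relative standard deviations to CV² = (s/H)² + (kpH/(fL))² + c², where c is height-independent variation. Recalculate H within that range, then confirm bias, spread and visible body margins on fresh flights.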